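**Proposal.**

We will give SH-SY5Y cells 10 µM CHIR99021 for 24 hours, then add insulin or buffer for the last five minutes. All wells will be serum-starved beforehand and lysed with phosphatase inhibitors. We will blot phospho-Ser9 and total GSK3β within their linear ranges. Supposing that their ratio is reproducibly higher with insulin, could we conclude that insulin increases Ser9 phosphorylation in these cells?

**Review.** Phosphate loss during lysis is the usual objection, but your inhibitors cover that.

You are dividing by a drugged protein, and ratios mislead when the divisor shifts between groups. In mouse ears given ultraviolet light on one face, for instance, the shaded face loses deep pigment, exaggerating the exposed face's gain. Likewise, a day of CHIR99021 lowers total GSK3β relative to vehicle, and can raise this ratio with no added phosphoprotein.

That requires groups with different amounts of the kinase. Yours share the whole pretreatment, and differ only by five minutes of insulin, a standard acute stimulation that changes phosphorylation well before abundance. Divide phospho-Ser9 by total as planned, and compare insulin with buffer. A higher ratio would support your conclusion for CHIR99021-treated cells.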